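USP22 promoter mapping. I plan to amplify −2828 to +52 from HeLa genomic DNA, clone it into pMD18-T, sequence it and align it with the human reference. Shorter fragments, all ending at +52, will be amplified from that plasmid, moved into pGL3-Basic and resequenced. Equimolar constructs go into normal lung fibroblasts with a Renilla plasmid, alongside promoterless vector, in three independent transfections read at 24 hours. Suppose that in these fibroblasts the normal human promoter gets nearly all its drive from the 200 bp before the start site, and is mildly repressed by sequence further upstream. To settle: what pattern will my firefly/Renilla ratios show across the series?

My first question is whether a clone from HeLa can stand in for the normal promoter. HeLa carries mutations, and PCR across 2.9 kb can add errors that every shorter fragment would inherit. To change the pattern, though, a variant would have to create or destroy an important regulatory site and also go unnoticed. I am aligning the parent clone with the reference and resequencing the subclones, so I would see any difference and could choose another clone or correct it. HeLa methylation and chromatin won't survive PCR and cloning either. The fibroblasts supply the transcription factors, so the origin of the DNA shouldn't matter.

Next I wonder whether plasmid size could imitate upstream repression. The longest construct is about 7.7 kb, against roughly 5.1 kb for one carrying only the proximal promoter. Equimolar dosing equalises the copies added, but larger plasmids can be delivered somewhat less efficiently, and a separate Renilla plasmid won't fully correct for that. I would expect a modest effect over this range, especially if I equalise total DNA with carrier. It could exaggerate a mild decline in the long constructs, but it is very unlikely to hide a strong proximal promoter or reverse the order.

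So I expect the ratios to follow the biology I have supposed. The −2828 to +52 construct should sit well above promoterless vector. Activity should rise modestly as I remove the repressive upstream sequence, peaking with the shortest fragment that still contains the whole proximal 200 bp. Whether that rise is gradual or a single step depends on where the repressive elements lie. Any deletion that cuts into the driving elements within those 200 bp should then lower the ratio sharply, approaching pGL3-Basic once they are all gone.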